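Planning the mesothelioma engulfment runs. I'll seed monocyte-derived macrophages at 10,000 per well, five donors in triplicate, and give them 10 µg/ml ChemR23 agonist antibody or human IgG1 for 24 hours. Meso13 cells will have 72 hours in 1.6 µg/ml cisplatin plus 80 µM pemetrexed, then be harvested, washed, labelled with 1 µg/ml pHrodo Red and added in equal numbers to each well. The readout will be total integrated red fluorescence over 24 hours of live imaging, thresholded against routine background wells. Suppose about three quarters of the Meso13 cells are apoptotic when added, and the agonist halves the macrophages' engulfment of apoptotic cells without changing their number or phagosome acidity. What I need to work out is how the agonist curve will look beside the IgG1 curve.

pHrodo Red is dim at neutral pH and brightens in acidic phagosomes. With macrophage number, phagosome acidity and target input equal between arms, fluorescence above background should follow the amount of labelled material engulfed.

One concern is that the dye labels living Meso13 cells too, so their uptake could dilute an effect specific to apoptotic cells. Living, unopsonised tumour cells are generally poor targets. If they were engulfed at roughly a tenth of the apoptotic rate, unaffected by the agonist, they would supply about 3% of the control signal and move the expected ratio from 0.50 to 0.52. Even equal uptake of living and apoptotic cells would raise it only to about 0.63, leaving a clear reduction.

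Uneaten cells also fluoresce weakly, and dying cells can acidify somewhat. However, they remain much less acidic than phagolysosomes, and those with leaky membranes equilibrate with the medium, so thresholding should remove most of their signal. A residual background as large as a fifth of the control signal would shift the ratio only to 0.60. It would have to dominate the measurement to hide the effect.

Finally, target depletion or macrophage satiation could let the slower arm catch up, while digestion gradually removes signal. This may compress the late difference, but it would not erase the separation during the rising phase.

The agonist curve should therefore lie clearly below the IgG1 curve. Both should start near background and begin rising after a similar short lag, with the agonist curve showing about half the slope and reaching roughly half, or slightly more, of the control's background-corrected fluorescence. The gap may narrow as the curves level off, so the rising phase, compared within each donor, will show the halving most faithfully.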